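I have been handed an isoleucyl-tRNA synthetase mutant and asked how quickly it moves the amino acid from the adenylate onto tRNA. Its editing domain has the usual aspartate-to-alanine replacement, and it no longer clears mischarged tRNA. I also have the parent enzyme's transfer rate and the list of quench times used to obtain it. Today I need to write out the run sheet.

The usual move would be to copy the parent's times, but that assumes a distant editing mutation leaves synthesis alone. This one can slow it severalfold, and my curve could end while still climbing. Normal transfer in the *E. coli* version guarantees nothing elsewhere.

If my enzyme is of the eukaryote-like bacterial type, I will pencil in a third of the parent's rate. Otherwise I will allow anything from unchanged to fivefold slower. Direct evidence is sparse, so I need a pilot. A steady-state assay cannot settle this, because product release may limit turnover.

I will preform the enzyme-bound adenylate, add limiting labelled tRNA, and stop reactions at three and forty parental half-lives. Their background-corrected product ratio, f, gives k = −ln(1 − f)/t, where t is the earlier time. The mutant's half-life is then 0.693/k, and my remaining samples go at a quarter, a half, one, two and four times that value.

I will accept the exponential fit only if it reaches a plateau and k holds when I double the enzyme.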